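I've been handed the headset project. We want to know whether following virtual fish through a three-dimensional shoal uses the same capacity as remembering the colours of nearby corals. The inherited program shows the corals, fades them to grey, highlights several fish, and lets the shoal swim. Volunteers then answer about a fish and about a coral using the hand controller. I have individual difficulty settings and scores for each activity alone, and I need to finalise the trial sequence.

These scores will come from people holding colours while a later task takes over their attention. If they favour the fish, only coral memory may suffer, and I could mistake tracking for independent. Individual difficulty settings won't fix that, nor will asking about fish first.

I'll therefore show coral colours and fish highlights simultaneously, then remove both cues for the swim. When it ends, I'll mark one fish and recolour the corals in the same frame. Only afterwards will the headset pose one randomly picked question. Baselines get identical scenes.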